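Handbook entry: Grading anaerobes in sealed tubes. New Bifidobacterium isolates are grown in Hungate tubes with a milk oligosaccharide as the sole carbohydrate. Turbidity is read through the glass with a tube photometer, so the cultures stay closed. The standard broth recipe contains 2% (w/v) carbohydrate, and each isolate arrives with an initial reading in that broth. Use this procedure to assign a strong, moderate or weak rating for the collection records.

1. Prepare tubes at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% substrate. This is the essential step. Biomass can decline at the upper doses, leaving the standard recipe short of the best yield by nearly half, while the lowest doses can starve the culture.

2. Inoculate a known utilizer and several isolates in biological triplicate. Match inoculum and broth strength so that only sugar varies. Add no-sugar tubes to measure background growth and lactose tubes as a positive control.

3. Take readings throughout about 72 hours. An early plateau may be a pause between two growth phases.

4. Graph blank-corrected final OD against concentration. Run routine tubes near the peak and at one other level, because optima may vary among isolates. For 2′-fucosyllactose, 0.6–0.8% is a sensible first choice.

5. Put an isolate through the whole series before rating it weak or moderate, since the rating may reflect the dose. Compute shortfall = 1 − (OD at the screening concentration / peak OD). Verify the peak in a separate run, as one high reading may be noise.

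6. Record every OD with its concentration, the peak and whether the rating changed. If only one level was tested, state that the reading may underestimate maximum yield, so that later users do not treat it as a limit.

7. Investigate a decline before attributing it to acid. A simple acid or nutrient limit would hold yield level as sugar rises. Measure initial and final pH and leftover sugar, run a matching lactose series, and try another supplier's substrate. Product assays cannot stand in for the series, because 1,2-propanediol can stay steady while biomass changes.

8. Recheck when the strain, medium or substrate changes, and apply no fixed correction factor. The decline is documented only under narrow conditions, and pH, osmotic stress and impurities all remain possible causes.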